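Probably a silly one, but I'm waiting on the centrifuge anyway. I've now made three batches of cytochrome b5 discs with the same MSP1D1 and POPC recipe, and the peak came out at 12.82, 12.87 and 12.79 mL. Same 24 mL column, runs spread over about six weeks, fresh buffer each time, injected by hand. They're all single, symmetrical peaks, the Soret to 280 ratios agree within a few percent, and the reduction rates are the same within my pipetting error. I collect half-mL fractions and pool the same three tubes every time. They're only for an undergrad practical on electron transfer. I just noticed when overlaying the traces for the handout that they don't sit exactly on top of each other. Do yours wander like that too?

That much wander is entirely normal, and your batches are fine. The whole spread is 0.08 mL, about a sixth of one fraction, with no trend in one direction. Hand injection and small differences in temperature or the column bed easily account for that over six weeks. With symmetrical peaks and matching Soret ratios and reduction rates, you have a nicely reproducible prep, so keep pooling the same three tubes.

For the handout, show one representative trace, or overlay all three normalized to peak height and say that they eluted at about 12.8 mL. I'd leave the offset in, since it shows the students what good replicates really look like.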